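A hasty reader of a brain segmentation might take abundant white matter for anatomy. Yet when the program FSL FAST starts from standard tissue maps, it appears to label too much white matter and too little gray. Averaging many scans preserves this shared bias.

Similarly, dividing a rat's pause after eating by its meal size tends to make small meals look unusually satisfying. The division assumes an empty gut and no baseline wait, so the meal gets credit for both. Each method reports a faulty premise as a property of its subject.

**Exercise**

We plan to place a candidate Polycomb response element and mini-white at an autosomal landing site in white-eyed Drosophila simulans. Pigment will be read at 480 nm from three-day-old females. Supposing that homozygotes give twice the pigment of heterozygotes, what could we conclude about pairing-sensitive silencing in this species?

**Solution**

Reading this as "no silencing" presumes that two unsilenced copies give double the pigment. Like the tissue map or the empty gut, that premise is untested, and the conclusion inherits its error. If the unsilenced rise is larger, a functional element would be declared inactive.

In D. melanogaster, mini-white alone can rise around tenfold at some sites while merely doubling at others. The reason is unknown, and in D. simulans this is only a suspicion. For now, report the pigment values and leave silencing undetermined.

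To settle it, put the empty reporter at the same simulans site, and measure both zygosities of both lines, matched for age and sex. Divide the test heterozygote/homozygote ratio by the control ratio. Your doubling would score 1 if the control also doubles, but 5, indicating silencing, if the control rises tenfold.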